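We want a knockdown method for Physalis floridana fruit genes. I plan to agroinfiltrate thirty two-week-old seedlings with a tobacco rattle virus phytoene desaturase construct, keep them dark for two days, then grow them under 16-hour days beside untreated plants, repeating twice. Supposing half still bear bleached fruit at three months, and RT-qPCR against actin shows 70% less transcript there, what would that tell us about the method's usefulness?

I start with where tobacco rattle virus silencing was developed, mainly Nicotiana benthamiana and then tomato. It relies on leaves that accept Agrobacterium, a virus that moves into new growth without causing much disease, and silencing that lasts until the organ of interest forms. Physalis floridana is a fairly close solanaceous relative with soft leaves and a short life cycle, so I'd expect those properties to carry over. Persistence is the least assured, but bleached fruit three months after seedling infiltration would demonstrate it directly.

The marker also relies on tissue whose colour depends on carotenoids, either as pigments or as protection for chlorophyll. Both the young berry and its green husk qualify. The husk is calyx, however, so could I be scoring a white lantern around an unsilenced berry? That would matter if only the outside were examined. Since developing berries are strong phloem sinks, I see no particular barrier to the virus, and opening the husk and sampling the berry separately settles it.

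Could infection itself mimic silencing, given that the comparison plants are untreated? It would have to whiten fruit and shift the ratio of phytoene desaturase to actin about threefold. This virus usually causes mild symptoms, and two dark days won't bleach organs formed weeks later, so I find that unlikely. Empty-vector plants will matter more when the phenotype is something subtle, such as fruit size.

I'd therefore read the result as showing a useful knockdown method, with silencing that reaches the fruit and leaves about 30% of the transcript in affected tissue. Roughly fifteen informative plants per thirty infiltrated is ample for screening candidate genes. The knockdown is partial and probably patchy, so I'd confirm it in the sampled fruit for each new target, and I wouldn't take a missing phenotype as proof that a gene is dispensable.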